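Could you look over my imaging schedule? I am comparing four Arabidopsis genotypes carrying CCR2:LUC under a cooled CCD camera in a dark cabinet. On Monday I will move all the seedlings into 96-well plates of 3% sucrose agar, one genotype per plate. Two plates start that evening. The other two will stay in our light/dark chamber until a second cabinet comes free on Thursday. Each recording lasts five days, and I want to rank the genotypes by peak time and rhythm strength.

Sow Thursday's seedlings three days later and load them on Thursday. Extra light/dark cycles in the wells can weaken the rhythm subsequently seen in darkness and delay it by roughly an hour per cycle. Your waiting genotypes could therefore look about three hours late and more damped because of the schedule alone. Using a camera does not change what happens beforehand.

Entrain both batches on their growth plates, transfer at about six days old late in the light period, and begin imaging that dusk. Put all four genotypes in each run.

Fit an identical window of at least three cycles by FFT nonlinear least squares, and take phase from the second circadian peak. Report each genotype's percentage of failed fits. Rank strength by relative amplitude error (RAE), calculated as (sum of fitted RAEs + number of failures) / total seedlings. Higher means weaker. Dropping failures would flatter your worst genotype.

The evidence comes from one laboratory, so check the effect in your cabinets with age-matched controls given zero to three cycles in wells.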